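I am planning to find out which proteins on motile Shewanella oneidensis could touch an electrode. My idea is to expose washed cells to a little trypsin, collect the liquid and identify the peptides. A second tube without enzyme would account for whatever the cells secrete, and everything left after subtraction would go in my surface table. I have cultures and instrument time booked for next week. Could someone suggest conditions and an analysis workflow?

Keep the second tube, but do not rely on it to remove secreted proteins. Washed cells held briefly in buffer may give almost no detectable exported protein unless trypsin is present. A soluble protein such as FlgM can thus survive your subtraction and be mistaken for a surface component.

1. Wash mid-log cells and suspend them in PBS. Start with 2 µg/mL trypsin for 15 minutes at 37°C, alongside the enzyme-free tube. Check that your strain tolerates this, since it prefers cooler conditions.
2. Remove the cells and digest both supernatants with fresh trypsin for about 20 hours. This can give up to about twice as many peptides from the treated sample, and it makes incomplete digestion an unlikely reason for an empty control.
3. Before comparing tubes, classify every hit as surface-anchored, secreted or cytoplasmic. This step matters most. Put anchored, trypsin-dependent hits in your surface table, and report trypsin-only secreted proteins separately as showing protease-dependent recovery.
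4. Assess lysis in each treatment using ribosomal proteins and elongation factor Tu. If a secreted protein rises and falls with them, suspect leakage. If it does not, lysis is a poor explanation, but surface location is still unproven.
5. If you need the cause, spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test whether cleavage is required, and immunoblot pellets and supernatants. These are sensible but unvalidated checks.

Nobody has settled whether trypsin increases export, frees cell-associated protein or simply improves recovery. The evidence is limited and comes from Salmonella, so look for the pattern in a pilot run. Do not expect empty controls from long incubations or concentrated medium, where secreted proteins accumulate. Finally, missing peptides do not prove that a domain is buried, because an exposed fold may resist cleavage.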